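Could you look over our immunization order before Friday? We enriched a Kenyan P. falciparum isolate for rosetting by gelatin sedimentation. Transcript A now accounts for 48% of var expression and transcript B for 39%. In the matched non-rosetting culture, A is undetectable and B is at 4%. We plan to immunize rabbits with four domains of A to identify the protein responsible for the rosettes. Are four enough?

Spend those four slots on the NTS-DBLα and adjacent CIDR of both A and B. If your cells display two PfEMP1s, selection will enrich both, and A could be a passenger even if its antibodies stain almost every mature infected cell. B's presence at 4% in the control does not rule it out.

Screen the proteins on uninfected erythrocytes by flow cytometry, starting at 100 µg/ml for an hour on ice, with known rosetting and non-rosetting NTS-DBLα controls. Then compare the two anti-NTS-DBLα IgGs for rosette disruption at 0.1–100 µg/ml for an hour at 37°C, beside IgG to an irrelevant variant. Stain both cultures with all four antibodies.

The adhesin should appear on the surface, bind erythrocytes and elicit disrupting IgG. A variant that stains but fails both functional tests is probably a passenger. Failed disruption alone is inconclusive.

Evidence for co-display is sparse, so check any overlapping staining by cross-adsorption and two-color labeling. Map downstream domains once you know which variant deserves the effort.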